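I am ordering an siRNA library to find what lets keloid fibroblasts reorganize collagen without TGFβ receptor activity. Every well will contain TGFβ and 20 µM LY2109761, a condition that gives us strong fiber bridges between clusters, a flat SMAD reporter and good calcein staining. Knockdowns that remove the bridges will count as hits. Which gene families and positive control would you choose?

Most people would start with kinases and use a MEK inhibitor as the positive control. That could work beautifully while mapping a side effect. At 20 µM, LY2109761 can itself induce remodeling through MEK–ERK in living cells with silent SMAD, whereas about 2 µM suppresses it. MEK blockade also stops TGFβ-induced remodeling, so it cannot tell you which kind you have.

Hold the order and run one plate with vehicle and 0.25, 0.74, 2.2, 6.7 and 20 µM drug. Keep DMSO identical and within 0.2%, add TGFβ to half the wells after 90 minutes, and measure bridges on day three. Check SMAD, survival and phospho-ERK over total ERK in parallel. The dose window is known from only one dermal system, so keloid cells may differ.

If bridges vanish at intermediate doses, return at 20 µM and also form with that dose alone, your screen would chase the compound's own activity. Order the library only if bridges survive a SMAD-silencing dose that by itself raises neither ERK nor remodeling.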